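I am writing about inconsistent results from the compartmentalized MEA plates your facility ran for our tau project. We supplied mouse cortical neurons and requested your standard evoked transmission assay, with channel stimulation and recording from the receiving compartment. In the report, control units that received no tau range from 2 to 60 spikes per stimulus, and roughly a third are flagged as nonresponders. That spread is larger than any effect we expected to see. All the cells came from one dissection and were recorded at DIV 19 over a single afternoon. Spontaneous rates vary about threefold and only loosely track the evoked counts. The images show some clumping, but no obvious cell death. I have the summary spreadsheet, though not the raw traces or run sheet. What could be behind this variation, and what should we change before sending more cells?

My best bet is uneven connectivity, amplified by bursting, since 60 spikes per stimulus suggests network recruitment. In order, I'd check:

1. Clumping may have left unequal numbers of crossing axons and covered electrodes. Compare nonresponders' images and active electrode counts with responders'. Improve dissociation and use PEI/laminin coating.
2. Counts may include reverberating or spontaneous bursts. Request raw traces and rescore roughly 3 to 20 ms after stimulation, excluding ongoing bursts. This is the quickest test and could rescue your data.
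3. Stimulation or handling may have differed. Request the run sheet to check amplitudes, recording order and equilibration, and have stimulation calibrated per unit. If TTX was used to silence the sending compartment, it may have seeped into the channels and blocked the stimulated axons. In that case, request CPP plus CNQX there instead, which spare conduction.

Before sending a full batch, run a small untreated pilot with agreed acceptance criteria. Where possible, normalize each unit to its own baseline before tau.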